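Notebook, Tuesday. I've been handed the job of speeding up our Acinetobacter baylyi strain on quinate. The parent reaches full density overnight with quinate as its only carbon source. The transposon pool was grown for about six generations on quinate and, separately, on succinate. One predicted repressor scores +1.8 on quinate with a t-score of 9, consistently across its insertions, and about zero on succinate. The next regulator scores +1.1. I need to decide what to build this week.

Can I take this ranking at face value? I would distrust it if the pool had grown on something the parent couldn't use. Against a background that isn't dividing, a mutant that barely grows can earn an enormous score while a second repressor keeps the rest of the pathway shut. That would call for finding a partner from related substrates and neighboring operons, then building the double alongside both singles.

But this parent reaches full density on quinate overnight. The whole pathway already operates, and the typical mutant was dividing throughout the experiment. The +1.8 therefore represents roughly a 3.5-fold gain over competitors that were themselves growing, which is the kind of advantage I was asked to find. I have no particular reason to think it depends on removing the runner-up too.

I'll make one in-frame deletion of the top gene and verify it by sequencing. Then I'll run replicated quinate curves against the parent to see whether lag, rate, or final density improves, with succinate as the control. I'll order those primers today.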